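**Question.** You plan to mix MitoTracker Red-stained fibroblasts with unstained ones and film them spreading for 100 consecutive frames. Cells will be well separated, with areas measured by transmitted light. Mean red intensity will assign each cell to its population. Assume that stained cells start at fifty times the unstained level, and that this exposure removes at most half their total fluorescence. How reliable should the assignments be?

**Model answer.** Bleaching is the obvious concern, but halving the signal still leaves a twenty-five-fold difference.

A subtler issue is that a durable tag may abandon what it first labelled. Radioactive metal does so in PET, leaving dying cells and lodging in bone, where it mimics cell arrival. Under sustained light, MitoTracker Red can likewise shift from mitochondria to endoplasmic reticulum, so that a cell average exaggerates the remaining mitochondrial signal.

That error requires a claim about mitochondria, however, and this experiment asks only which cells were stained. Dye in the reticulum identifies the same cell equally well, and the area measurement does not use it.

Expect two clearly separated populations throughout, even if the internal staining pattern changes. Measure whole-cell means, subtract background, and place a cutoff in the gap between the groups.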